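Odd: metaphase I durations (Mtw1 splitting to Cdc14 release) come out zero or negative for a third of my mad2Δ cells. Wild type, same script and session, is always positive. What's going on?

The order is probably real. In mad2Δ meiosis, Cdc14 often leaves the nucleolus before the kinetochores split, so it can call anaphase I too early. Why is unclear, and both early release and late splitting may contribute.

To confirm, score about ten affected cells by eye, with ten normal mutants and ten wild type, marking each event with the other channel hidden. If you and the script disagree, or you only see ties, work through these causes.

1. The split is called late. If you see two lobes before the script does, lower its separation threshold or use elongation of the Mtw1 signal, and check in 3D for pairs separated along z. If it requires several consecutive frames, make sure it reports the first.
2. The frames are too far apart. At ten-minute intervals, a brief metaphase can fall between images, so try every two to three minutes with lower exposure. This explains zeros, but not negatives.
3. Release is called early. Focus wobble or bleaching can cross an intensity threshold while the nucleolus is still compact. Use nucleolar signal relative to the surrounding nucleus, and require the drop to last two frames.
4. The script pairs different divisions. Large negative values could mean it matched the meiosis II split to the first release. Restrict the search to the period before the second division.

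If Cdc14 leaves first by eye too, switch to Rec8-GFP with red Mtw1 and end metaphase at the first abrupt, sustained loss of bulk Rec8 (a pericentromeric pool stays until meiosis II). Spindle elongation is a fallback, once checked against Rec8. If Mtw1 stays ambiguous, start the clock at spindle pole separation using tagged Spc42. Time prophase exit (kinetochore reclustering) to splitting separately, since mad2Δ lengthens that interval. If you only need checkpoint removal, mad3Δ keeps the normal order.

Don't discard these cells or set them to zero, since either would distort the comparison. Score both strains with the same revised rule, and report Cdc14 release as a separate event, including the fraction with reversed order.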